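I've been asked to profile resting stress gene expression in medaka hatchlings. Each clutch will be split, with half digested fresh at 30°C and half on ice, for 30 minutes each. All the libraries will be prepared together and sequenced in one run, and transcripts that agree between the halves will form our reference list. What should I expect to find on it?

Most people would worry about batch effects, but split clutches and a single run deal with those.

What bothers me is that every sample spends half an hour alive while being taken apart. Living tissue answers the method used to study it, and a softer method may only lower the volume. When bacteria are used to carry reporter genes into cotton seedlings, even the milder strains raise a wound gene. It takes an untreated seedling to see that.

My cold digest is the milder strain, and I have no untreated seedling. Anything induced equally in both halves will land on the list, making resting fish look more stressed than they are.

So I expect some heat shock transcripts there, and can't assume that they are native. Zebrafish larvae still transcribe them during digestion on ice, and add a cold-specific response. For medaka that is only a suspicion, of unknown size.

To settle it, I'll put 4-thiouridine in both digests, in the dark, starting at 10 mM and checking against an unlabeled digest that the dose leaves expression alone. I'll also label intact hatchlings for 30 minutes and homogenize them. After iodoacetamide treatment, I'll flag genes whose T-to-C rates are at least five standard deviations above the mean. Those flagged in the digests but quiet in intact fish will come off the list.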